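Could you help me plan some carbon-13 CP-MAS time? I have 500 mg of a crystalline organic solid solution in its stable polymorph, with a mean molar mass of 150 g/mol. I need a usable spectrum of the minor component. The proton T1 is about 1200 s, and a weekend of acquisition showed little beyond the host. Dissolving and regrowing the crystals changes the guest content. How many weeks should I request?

You may need only a night if you first mill the powder dry with copper(II) chloride. This can lower a T1 like yours to about 1 s while retaining the polymorph. Co-crystallization is unnecessary, probably because spin diffusion links interior protons to the paramagnetic copper. Sensitivity at fixed time goes as 1/√T1, so you could gain thirtyfold, which averaging alone would take years to match.

1. Set aside some untreated powder and record its diffraction pattern.
2. Combine 200 mg with 2.9 mg of anhydrous CuCl2, which is 1.6 mol%.
3. Ball-mill for 30 minutes at 30 Hz, adding no liquid.
4. Repeat the diffraction. If you see new reflections, an amorphous halo or shifts indicating altered guest content, treat a fresh portion more gently.
5. Run saturation recovery with logarithmically spaced delays from 0.01 to 30 s, plus a few much longer ones to reveal poorly doped material.
6. Acquire with a recycle delay of 1.3 times the new T1.

These conditions rest on limited evidence, so get that T1 before you book.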